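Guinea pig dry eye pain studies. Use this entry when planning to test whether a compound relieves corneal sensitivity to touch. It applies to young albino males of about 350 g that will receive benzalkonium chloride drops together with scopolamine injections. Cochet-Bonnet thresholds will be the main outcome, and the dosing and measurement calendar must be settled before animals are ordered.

The customary plan is to induce for a week or two and then take a baseline, but that risks measuring numbness. Experience shows that these corneas are swollen, sometimes ulcerated and barely responsive around day 10, before becoming hypersensitive by day 21.

1. Set up veterinary monitoring and humane endpoints, because the injury is severe.

2. Give 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg of scopolamine hydrobromide subcutaneously four times daily. Continue through the numbness as welfare allows, since it passes with dosing unchanged.

3. Record the baseline on day 21. Randomize once ulcers have largely healed and animals blink at a longer filament than saline controls, which confirms there is hypersensitivity to treat.

4. Treat on days 22 through 35 and keep inducing. Alternative schedules have not been compared with this one, but it works.

5. Compare with concurrent untreated model animals, as sensitivity tends to climb.

6. Examine the surface and nerves, since damage can mimic relief, and accept a fall in sensitivity as benefit only if neither has deteriorated.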